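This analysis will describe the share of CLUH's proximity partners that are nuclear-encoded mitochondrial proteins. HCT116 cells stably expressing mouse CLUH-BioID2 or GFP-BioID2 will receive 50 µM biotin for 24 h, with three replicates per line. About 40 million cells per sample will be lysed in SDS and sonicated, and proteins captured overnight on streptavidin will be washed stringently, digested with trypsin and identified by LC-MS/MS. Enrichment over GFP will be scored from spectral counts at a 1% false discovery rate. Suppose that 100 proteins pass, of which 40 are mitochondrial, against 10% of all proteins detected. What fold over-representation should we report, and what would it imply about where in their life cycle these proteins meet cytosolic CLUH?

Let's start with the arithmetic. Among 100 proteins we would expect 10 mitochondrial ones, and we see 40. Before interpreting that, we should ask whether our reagents favour mitochondrial proteins on their own.

Streptavidin also captures naturally biotinylated carboxylases, several of which are mitochondrial. However, there are only a handful, and they occur in both lines, so the GFP comparison should remove them. They cannot supply 30 extra hits. SDS and sonication do break mitochondria open, but SDS also inactivates BioID2, making labelling after lysis negligible. Stringent washing removes most passengers, and bead binding and trypsin cleavage should behave similarly in both lines.

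Then we have the label itself. Biotin enters mitochondria, but free biotin does not tag proteins without a ligase. The reactive intermediate acts over roughly 10 nm and is very unlikely to cross two membranes. Biotinylating lysines might slow import of some precursors and increase their exposure, but they would have to be near the fusion to be tagged in the first place.

Finally, the tag is covalent and accumulates for 24 hours. A protein can be labelled in the cytosol, imported, and recovered much later from the matrix. Our list therefore records past proximity, and gives us no reason to move CLUH inside mitochondria.

We should report fourfold over-representation, 40% against 10% of detected proteins. For partners destined for the matrix or inner membrane, the natural reading is that they meet cytosolic CLUH as newly made precursors, during translation or between synthesis and import. That fits CLUH's binding of mRNAs for mitochondrial proteins. Any outer-membrane partners could also be labelled as mature proteins. These data do not establish direct binding or separate nascent chains from finished precursors, for which we would need a short labelling pulse with and without translation inhibition.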